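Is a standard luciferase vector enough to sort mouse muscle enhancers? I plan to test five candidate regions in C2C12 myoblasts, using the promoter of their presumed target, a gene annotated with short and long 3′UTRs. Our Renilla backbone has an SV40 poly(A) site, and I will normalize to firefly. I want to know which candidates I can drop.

Don't drop any on that vector alone. In human MCF7 cells, with the PTEN or NUDT21 promoter, an enhancer can boost a reporter ending in a weak proximal poly(A) site while the SV40 version is unchanged or lower. That isn't established in myoblasts, but your gene's two 3′UTRs make it worth checking.

Make a second backbone in which the gene's proximal site, with about 100 bp of surrounding sequence, completely replaces the SV40 site. Keep the native promoter, and run both backbones with and without each candidate. Transfect equimolar amounts with your firefly control and read at 24 hours.

Calculate each candidate's normalized fold change in both backbones, then divide the proximal value by the SV40 value. If that is within replicate scatter of one, SV40 is adequate under your conditions. A clearly higher ratio means SV40 hides an effect, though it doesn't tell you the mechanism.

Before labeling a region inactive, also perturb it in the genome and measure isoforms and total mRNA in resting and stimulated cells. Keep every candidate that responds in either assay.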